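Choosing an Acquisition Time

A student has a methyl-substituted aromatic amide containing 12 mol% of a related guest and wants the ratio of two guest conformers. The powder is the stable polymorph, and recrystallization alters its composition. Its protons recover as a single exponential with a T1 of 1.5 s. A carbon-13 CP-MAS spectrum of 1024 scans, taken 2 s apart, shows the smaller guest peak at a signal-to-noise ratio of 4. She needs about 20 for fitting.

Blaming these weak peaks on slow relaxation would put the sample through needless treatment. The signal equation shows why.

After a delay t, the protons have recovered a fraction 1 − exp(−t/T1). A session of length τ contains τ/t scans, and noise accumulates as the square root of that number. Writing u = t/T1 gives

S/N ∝ √(τ/T1) × (1 − exp(−u))/√u.

The maximum satisfies exp(u) = 1 + 2u, so t ≈ 1.3 × T1, and the best sensitivity scales as 1/√T1.

When T1 runs to hundreds or thousands of seconds, this justifies dry ball-milling with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes, which can bring it near 1 s with the polymorph unchanged. Her T1 is already 1.5 s. Reaching 1 s would gain only about 20% while risking the conformer populations.

She should therefore keep the powder as it is and retain the 2 s delay. A fivefold improvement needs 25 × 1024 = 25,600 scans, or about 14 hours, after which she can fit the peaks normally.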